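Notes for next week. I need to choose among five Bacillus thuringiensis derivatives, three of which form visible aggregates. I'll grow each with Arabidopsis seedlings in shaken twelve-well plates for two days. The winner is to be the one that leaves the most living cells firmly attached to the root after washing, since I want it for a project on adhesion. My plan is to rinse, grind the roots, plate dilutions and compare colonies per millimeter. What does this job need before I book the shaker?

The aggregates make me pause. In shaken liquid, aggregating B. thuringiensis can pile up a biofilm much thicker than the Arabidopsis root in places, and most of it can come away when the seedling is moved and washed. If I wanted everything living on the root before I touched it, rinsed counts would probably shortchange those three. I would then have to plate the rinse, subtract carried-over free cells and see whether the order changed.

But I am choosing on the cells that stay attached after washing. Anything that slides off has failed my criterion, and adding it back could reward a strain for a large, loose coat. Whether a low scorer grows poorly on the root or grows well and lets go, it leaves fewer attached cells. The ordinary count answers my question.

So the procedure stays as planned.

1. I'll start all five at the same inoculum density on seedlings of similar size, with replicate wells spread across plates and some uninoculated controls.
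2. I'll harvest them at the same age and record each root's length.
3. Every seedling gets the same gentle rinse in fresh medium, with the volume, duration and number of changes fixed. That rinse defines what I mean by attached, so it must not drift during the afternoon.
4. I'll cut off each root and grind it in a known volume of saline.
5. I'll look at the suspension under the microscope and keep dispersing if clumps or chains remain, since several joined cells would give only one colony.
6. I'll plate serial dilutions and calculate CFU per millimeter as colonies × dilution factor × suspension volume ÷ plated volume ÷ root length.
7. I'll compare strains across independent runs.

The rinse fluid can go in the waste. I'm booking the shaker and will take the derivative with the highest rinsed count.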